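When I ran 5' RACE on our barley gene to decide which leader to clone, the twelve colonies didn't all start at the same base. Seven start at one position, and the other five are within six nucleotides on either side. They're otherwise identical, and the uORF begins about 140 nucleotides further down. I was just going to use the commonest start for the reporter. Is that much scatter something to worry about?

No, that's normal. Transcription usually starts over a small cluster of bases, and seven of twelve at one position with the rest within six nucleotides is a well-defined start. With the uORF 140 nucleotides downstream, those differences are very unlikely to affect its recognition, so use the commonest start as planned.

When you build the reporter:

- Keep the whole leader through to the main start codon, so the uORF's context and spacing are preserved.
- Join it as close to the promoter's transcription start as you can, and check that the junctions add no AUG.
- Make the uORF start codon mutant at the same time, with the identical 5' end, so you have a matched control.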